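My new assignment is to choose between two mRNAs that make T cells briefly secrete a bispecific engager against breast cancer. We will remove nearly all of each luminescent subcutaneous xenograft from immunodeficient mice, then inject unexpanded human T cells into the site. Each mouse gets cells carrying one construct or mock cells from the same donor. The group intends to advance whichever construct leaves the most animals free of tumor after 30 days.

I should rank the constructs by early tumor burden: scan after resection and every two days through day 8, then compare each construct's change in log luminescence with mock. Unexpanded T cells alone can eventually clear most or all such tiny remnants, so by day 30 every arm could look equally successful. A five-day expansion might reduce that background.

I'm borrowing from limited experience with CAR cells in glioblastoma, so I'll first run a pilot to see when secretion fades and mock regression starts, and set the window from that.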